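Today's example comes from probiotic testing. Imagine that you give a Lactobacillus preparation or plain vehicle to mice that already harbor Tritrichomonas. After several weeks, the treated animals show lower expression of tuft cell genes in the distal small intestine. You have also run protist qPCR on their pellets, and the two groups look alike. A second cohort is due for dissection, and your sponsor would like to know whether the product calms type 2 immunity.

The amount of Tritrichomonas DNA leaving a mouse can stay the same while the amount in its cecum falls. It is the cecal amount that tracks tuft cell transcripts, so your pellets have left the simplest explanation open: the treated mice may have fewer protists.

Why not sample the ileum, right beside the tuft cells? Because qPCR there often fails even in colonized animals. Why not just assay cecal succinate? Because it can remain high when the response has weakened, and spinning out the protists does not fix that.

At dissection, then, take cecal contents, feces and distal ileum from everyone, including uncolonized and probiotic-only controls. Weigh about 150 mg of contents or feces. Bead-beat, heat for five minutes at 95°C, bead-beat again, and purify the DNA. Run ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Your standard's copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, because life stages differ in genome content.

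Now comes the step that matters most. Plot each mouse's Pou2f3 and Sucnr1 against cecal copies, and separately against fecal copies. Fit expression against cecal burden, treatment and sex. One line for both groups supports a burden explanation. Lower expression at the same burden gives you reason to pursue suppression or metabolism.

Confirm cell numbers by staining DCLK1 along a whole distal intestinal roll, keeping sexes separate, since females may gain mainly tuft cells and males mainly gut length. Then test responsiveness with 100 mM succinate in drinking water for four weeks, with and without the probiotic. That high dose can conceal partial inhibition.

The evidence for this approach is slim and comes from protist co-infection, so your two plots are the check that it carries over. Even if it does, tell the sponsor "associated with lower cecal burden," because microbiota changes, reduced ileal succinate and suppression remain possible.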